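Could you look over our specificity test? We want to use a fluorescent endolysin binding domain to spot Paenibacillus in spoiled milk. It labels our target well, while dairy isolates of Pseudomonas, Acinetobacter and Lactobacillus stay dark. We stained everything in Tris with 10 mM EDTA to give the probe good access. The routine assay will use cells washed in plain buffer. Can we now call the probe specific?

Not yet, because your three negatives are unresolved. EDTA releases lipopolysaccharide and disturbs S-layers, so it may have removed something the probe would bind in your routine assay.

Divide a washed, exponential-phase culture of every isolate in two. Include both Gram-negatives, however unlikely they seem as binders. Try 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, adding 10 mM EDTA to just one half. After two washes, score cells that look intact under phase contrast. Run the tag alone too, and check surprises with a binding-site mutant that you have shown no longer labels the native host.

Base your specificity claim on the untreated halves. A nontarget that glows there is a cross-reaction even if EDTA abolishes the signal. One that stays dark in both halves shows no detectable binding. Make sure untreated Paenibacillus glows as well, since EDTA could have uncovered its sites.

Evidence for such losses is thin and may not extend to your domain, but this comparison will tell you.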